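To measure how long fishing boats spend at sea, analysts cut satellite tracks wherever a position falls inside a port. Yet transmitters sometimes go quiet near the dock. The visit is missed, and two voyages become one long one. A rule that demands the usual evidence overlooks real events that supply too little of it.

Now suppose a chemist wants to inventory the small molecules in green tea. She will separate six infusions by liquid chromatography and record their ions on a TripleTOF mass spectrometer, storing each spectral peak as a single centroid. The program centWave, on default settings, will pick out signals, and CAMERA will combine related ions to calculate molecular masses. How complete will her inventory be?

She too relies on software that acknowledges something only after receiving enough evidence, so her errors will gather among the faint cases. A molecule typically produces a strong protonated ion and weaker companions, such as fragments or versions carrying sodium. These companions are her port calls. Without one, CAMERA cannot calculate a mass, so she should expect plenty of peaks but a misleadingly short inventory.

Her lost evidence, unlike a silent transmitter's, was often recorded. It is centWave's default prefilter, demanding three scans at intensity 100, that can discard most companions in such data. She should switch it off with `prefilter = c(0, 0)` and avoid insisting that related ions have near-identical peak shapes. Then she should look up familiar compounds such as caffeine and theanine, accepting only settings that preserve the companions seen in their raw spectra.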